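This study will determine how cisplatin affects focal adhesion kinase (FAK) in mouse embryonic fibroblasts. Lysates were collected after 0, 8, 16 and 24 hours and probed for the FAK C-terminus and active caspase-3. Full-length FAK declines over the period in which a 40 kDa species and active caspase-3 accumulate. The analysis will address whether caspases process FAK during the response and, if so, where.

The primary test will be whether the 40 kDa species requires full-length FAK. Reciprocal intensities and caspase activity cannot establish this, because genotoxic stress can switch on transcription of FRNK, which shares FAK's C-terminus, while FAK declines separately.

We will expose control cells and upstream-exon FAK knockouts to cisplatin, after verifying that the allele preserves the internal FRNK transcription unit. A band arising in the knockouts will be classified as independent of FAK cleavage. Site mapping will proceed only if the band depends on FAK. Meanwhile, FAK loss and caspase activation will be reported as concurrent observations.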